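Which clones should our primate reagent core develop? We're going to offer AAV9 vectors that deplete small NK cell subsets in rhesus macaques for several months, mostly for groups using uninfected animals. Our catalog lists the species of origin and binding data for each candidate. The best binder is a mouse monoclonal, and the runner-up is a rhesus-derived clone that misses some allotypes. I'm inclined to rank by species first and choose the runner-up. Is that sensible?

Serum levels after AAV reflect what muscle secretes and what the animal clears, and species of origin doesn't settle that balance. Even rhesus antibodies can provoke anti-drug antibodies (ADA), while mouse variable domains can last months without immunosuppressants, though that is known for only one antibody, in SIV-infected animals.

Keep your best binder. Put its unchanged variable domains on rhesus IgG1-LS, in intramuscular AAV9 with three miR-142 target sites. Follow antibody, ADA, target counts and antibody-coated cells in two or three uninfected macaques through week 13. If antibody plateaus and targets stay absent, offer that vector.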